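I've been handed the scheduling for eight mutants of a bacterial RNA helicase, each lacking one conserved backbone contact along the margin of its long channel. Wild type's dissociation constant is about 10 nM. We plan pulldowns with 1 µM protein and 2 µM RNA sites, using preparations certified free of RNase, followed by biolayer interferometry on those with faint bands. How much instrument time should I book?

RNA degradation would be most people's first concern, but the RNase-free preparations cover that. My booking, though, depends on a lenient test deciding what reaches a discriminating one. When little activity is enough for nearly full output, partial defects pass as normal. I remember that cells can lose most of the receptor US28 and still signal strongly, probably because the remnant almost saturates the pathway.

Here affinity could drop tenfold while occupancy slips from 99% to 92%. Unless washing separates them, I'd book too little time and lose informative mutants.

A long, tight channel can shed one contact and still give a near-normal band, even at a conserved position. It can happen with UPF1, probably through compensation and saturation, although reports conflict and I must check our helicase. I'll book time for all eight plus wild type, each across a concentration series, regardless of band strength, and rank them by dissociation constants calculated from their on and off rates.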